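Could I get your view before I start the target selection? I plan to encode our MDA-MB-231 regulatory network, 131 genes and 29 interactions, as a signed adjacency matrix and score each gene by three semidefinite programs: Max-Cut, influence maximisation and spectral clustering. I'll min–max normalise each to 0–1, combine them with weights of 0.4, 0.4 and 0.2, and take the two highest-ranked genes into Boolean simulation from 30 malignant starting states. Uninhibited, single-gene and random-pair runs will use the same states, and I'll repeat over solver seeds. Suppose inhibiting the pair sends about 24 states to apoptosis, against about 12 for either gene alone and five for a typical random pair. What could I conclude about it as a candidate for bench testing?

I first wonder whether the weights pick the winner. Different weights could well change the top two, but the simulation doesn't use those scores. The pair's 24 of 30 would stand however it was chosen, so this only limits any claim that it is the best pair.

Next I ask what an unremarkable pair would show. The readout responds to paths into the apoptosis node, and 29 interactions can touch at most 58 genes, leaving at least 73 isolated. At least four-fifths of random pairs therefore include an isolated gene, so beating five says little about the ranking method. Drawing pairs from connected genes would test that better.

The single-gene runs are more informative. If one partner were idle, I'd expect about 12 states. If the uninhibited baseline is near five, simple addition gives roughly 19. Reaching 24 shows that both genes contribute, although I wouldn't claim biological synergy from that margin.

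I'd conclude that the pair is a reasonable candidate for bench testing: within this sparse model, it sends 80% of starting states to apoptosis, against 40% for either gene alone. I'd take it into single and combined knockdowns in MDA-MB-231, measuring apoptosis directly.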